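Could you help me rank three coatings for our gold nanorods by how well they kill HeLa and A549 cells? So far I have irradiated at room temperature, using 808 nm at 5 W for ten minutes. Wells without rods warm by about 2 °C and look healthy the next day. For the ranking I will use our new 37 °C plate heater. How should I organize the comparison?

Reset the laser power before comparing coatings, because 5 W will probably damage cells on the heater without any rods. Tolerated power can fall roughly three- to fivefold at 37 °C. If the light itself kills, all three coatings could look equally excellent.

Your 2 °C reading suggests a peak of 39 °C and a negligible thermal dose, but it cannot establish safety. Cells in the beam may be hotter than the medium you measured, and they will start only a few degrees below the damaging range of 41–45 °C.

1. Fix the plate type, volume, beam size, heater and exposure time. Let the wells reach 37 °C, and record that temperature and the irradiance, which is power divided by beam area.
2. Irradiate both lines without rods at 0, 0.5, 1, 1.5, 2 and 2.5 W. Keep the lowest settings, since even a third of your present power may be too much.
3. At 24 hours, divide each blank-corrected metabolic signal by that of unirradiated wells kept on the heater equally long. Count cells and stain for death too, as a depleted well may contain few visibly dead cells.
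4. Select one power below the first decline in the more sensitive line. Require at least 90% viability across three experiments, whatever the significance test says.
5. Without irradiation, find a rod concentration that is nontoxic for all three coatings. Load the cells and wash off unbound rods.
6. For each coating and line, run untreated, laser-only, rod-only and combined wells. Rank the coatings by combined killing, provided the controls stay viable.

You may end up near 1 W, which can still be effective because the warmer start also helps the rods reach lethal temperatures. That estimate rests on limited evidence and varies with equipment, so let your own titration decide.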